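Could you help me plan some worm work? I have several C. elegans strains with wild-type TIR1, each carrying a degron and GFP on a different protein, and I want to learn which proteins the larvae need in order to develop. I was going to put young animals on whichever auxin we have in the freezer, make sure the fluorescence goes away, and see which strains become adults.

Get both IAA and K-NAA, because a protein can look dispensable with one and essential with the other. Neither always acts more strongly, and fading fluorescence will not tell you which to trust. Give every strain, including the TIR1-only parent, four separate treatments: 4 mM IAA, matching ethanol, 4 mM K-NAA, and plain medium. Follow them for four days. Repeatable arrest on either auxin shows a requirement if controls thrive. Accept a negative only when both deplete the protein and leave development normal. How commonly they differ is unknown, so check each strain.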